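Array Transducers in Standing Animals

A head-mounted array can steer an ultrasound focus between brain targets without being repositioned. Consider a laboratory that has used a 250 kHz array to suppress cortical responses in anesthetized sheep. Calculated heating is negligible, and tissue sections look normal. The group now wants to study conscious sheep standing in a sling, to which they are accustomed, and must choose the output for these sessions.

Set the output separately for each conscious animal. Thermal and histological checks address injury, but most awake sheep may shake their heads or lurch at intensities that were uneventful under anesthesia, even at low duty cycles. The reason is unknown. Scalp sensation is plausible, since the beam crosses skin before bone weakens it.

Estimate in situ pulse-average intensity by multiplying the free-water value by skull transmission, about 0.26 for sheep at 250 kHz. Before recording, apply the suppressive pulsing for about ten seconds. If the sheep reacts, reduce the intensity and repeat until it stands undisturbed. Plan on reaching about a third of the anesthetized setting, roughly 5 W/cm² in situ, and occasionally a tenth. These estimates rest on limited evidence from unrestrained sheep, so check tolerance in the sling and for each steered beam path.

Use each animal's final intensity in its off-target control, and randomize these sessions with on-target and no-ultrasound sessions. Suppression can remain detectable at the reduced output. Confirm this by looking for a reversible decrease that the controls lack.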